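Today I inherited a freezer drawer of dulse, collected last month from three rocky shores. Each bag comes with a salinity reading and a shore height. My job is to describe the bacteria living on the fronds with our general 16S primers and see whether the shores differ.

Most people would swab, but rubbing breaks host cells and wastes reads on chloroplasts. I will instead shake thawed pieces in sterile phosphate-buffered saline with 1% detergent–enzyme biofilm remover (BFR Peroxyvir) for two hours at 25 °C and 180 rpm. Fifteen minutes at 300 × g removes debris. Spinning the supernatant for ten minutes at 10,000 × g and 4 °C collects the bacteria. I will extract with bead-free GeneJET Genomic, since bead-beating kits can add chloroplast carryover. Red algae may still lose around two-fifths of reads, so I will pilot before choosing depth.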